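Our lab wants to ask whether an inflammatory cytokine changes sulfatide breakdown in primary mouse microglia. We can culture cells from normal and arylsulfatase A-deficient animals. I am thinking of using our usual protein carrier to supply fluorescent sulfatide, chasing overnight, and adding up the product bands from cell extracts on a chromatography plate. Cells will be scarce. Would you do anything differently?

My first try would be FuGENE HD loading with a readout from the chase medium, a combination that works in mouse microglia. It gives deficient mouse astrocytoma cells three to four times the label that albumin does, though a similar gain in your cells is only a bet, so spare a few dishes for your usual carrier.

For a subconfluent 35 mm dish, mix 5 nmol NBD-sulfatide in 1.5 µL methanol with 1.5 µL FuGENE HD and add it to the culture. Allow 6 hours at 37 °C, wash, and chase for 18 hours. Recover the medium's lipids on C18 and run them beside labeled standards. Human fibroblasts show far more product signal there than in the cells. I suspect yours will too, but keep extracting them until you see.

Don't simply total the bands. Deficient microglia still release labeled fatty acid, so follow galactosylceramide in both genotypes.

Use FuGENE HD for the cytokine experiment if the cells stay healthy and give more enzyme-dependent product. Failing that, keep your present carrier.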